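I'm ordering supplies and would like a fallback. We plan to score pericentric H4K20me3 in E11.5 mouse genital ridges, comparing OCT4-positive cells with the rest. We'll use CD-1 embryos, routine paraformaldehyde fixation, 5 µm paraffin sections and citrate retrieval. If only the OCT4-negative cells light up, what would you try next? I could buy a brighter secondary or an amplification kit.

Before buying either, consider that all your evidence of successful staining would come from cells other than those you care about. Cell types can respond differently to tissue processing, so a technical failure can follow a biological boundary exactly.

Your germ cells are known to behave this way. Their H4K20me3 is clearly reduced at E11.5, but routine preparation can make it seem all but gone while the soma looks normal. You would be turning a decrease into a disappearance. The epitope is perhaps less available, although nobody has established that.

Citrate alone doesn't prevent this false loss, so don't rely on retrieval. Oddly, the signal is preserved by fixing more. I would keep your paraffin sections, giving the ridges three hours in ice-cold 4% paraformaldehyde before embedding. Dewax and rehydrate the cut sections, fix them again on the slide for 30 minutes at 37 °C (the same fixative is reasonable), rinse, and continue with citrate retrieval and staining. Then confirm the difference by dissociating fresh ridges and drying the cells down in 1% paraformaldehyde with 0.15% Triton X-100 at pH 9.2. Expect these nuclear spreads to show a weaker mark that is still present.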